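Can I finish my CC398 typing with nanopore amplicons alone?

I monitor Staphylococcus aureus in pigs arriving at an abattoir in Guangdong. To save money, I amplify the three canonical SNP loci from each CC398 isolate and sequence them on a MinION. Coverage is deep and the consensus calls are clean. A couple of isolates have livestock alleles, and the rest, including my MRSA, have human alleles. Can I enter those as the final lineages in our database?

You can enter the livestock calls as classic livestock. Record the others as unresolved for now. The loci recognise the livestock lineage common in Europe and North America, but Chinese pigs also carry a separate animal-adapted clade, MRSA included, with the human alleles. No amount of amplicon depth will distinguish it.

Sequence whole genomes and make a core-genome tree with recombination masked. The essential ingredient is Chinese animal genomes, especially methicillin-susceptible ones, which account for most of that clade. Include regional patient and farm worker genomes and international references too.

Then overlay host, SCCmec, resistance genes and scn, chp and sak. An isolate firmly within the regional animal clade, lacking a complete immune evasion cluster, is regional livestock. The tetracycline gene supporting that call is tet(L), whereas tet(M) is typical of the classic lineage. Don't substitute a tet(L) amplicon for the tree, because one gene is insufficient. Isolates that group with human genomes, generally retaining immune evasion genes, are human-associated.

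Data on Chinese farm CC398 MRSA are sparse, so check the mix again as your suppliers change.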